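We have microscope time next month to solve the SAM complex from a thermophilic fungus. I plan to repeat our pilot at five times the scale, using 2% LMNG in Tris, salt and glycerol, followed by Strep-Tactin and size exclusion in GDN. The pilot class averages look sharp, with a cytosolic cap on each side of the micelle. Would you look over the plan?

Caps on both sides suggest two complexes joined upside down, because SAM has only one cytosolic face. Scaling up would reproduce that artifact. Favor single copies by supplying 200 mM arginine before the LMNG and keeping it until the protein leaves the Strep-Tactin. Your sizing buffer can stay unchanged. Some pairs will persist, so compare small batches with and without arginine on blue-native gels first. Should you need another additive, pick candidates from a thermal unfolding and aggregation screen and put them through that same extraction test.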